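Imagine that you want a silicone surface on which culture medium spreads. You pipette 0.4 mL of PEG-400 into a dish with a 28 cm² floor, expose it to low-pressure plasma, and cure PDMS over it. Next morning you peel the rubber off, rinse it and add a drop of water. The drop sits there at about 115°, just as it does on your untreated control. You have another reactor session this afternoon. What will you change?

Most of you will say the power. But divide the volume by the area first. That liquid was about 140 micrometres deep. The skin that plasma makes is wrinkled, and its folds dip only 20 to 50 micrometres. We think they must stand on the floor to bear the silicone, although that contact is inferred. Above about 50 micrometres, expect to lose the skin. You want 20 to 30.

So activate the empty dish with argon and oxygen plasma, and weigh it. Pour in about 2.8 grams of PEG. Turn the opening downward at about 35 degrees, let it drain under vacuum for an hour, and weigh again.

The depth in micrometres is ten thousand times the remaining grams, divided by both the density, 1.123, and the area, 28. You are looking for roughly 62 to 95 milligrams, remembering that wet walls add weight. If there is more, drain longer.

Only then run your plasma, and make sure the whole surface has turned matte before you pour any silicone.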